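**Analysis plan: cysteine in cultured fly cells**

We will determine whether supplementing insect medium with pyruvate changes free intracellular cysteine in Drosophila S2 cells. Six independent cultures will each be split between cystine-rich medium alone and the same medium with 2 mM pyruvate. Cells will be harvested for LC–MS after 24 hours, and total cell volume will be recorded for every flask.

We will extract in plain 80% methanol, because N-ethylmaleimide draws cysteine out of its reversible pyruvate adduct and could conceal a decrease. Our endpoints will be 1DC and 3GC, the irreversible conjugates that cysteine forms with triose phosphates in living cells. After matching extracts by cell volume, we will divide each peak area by its labelled standard's and report paired fold changes, without inferring concentrations. Triose phosphates will also be measured, since shifts would confound the comparison. These surrogates rest on limited cancer cell evidence, so we will first verify that they rise with cystine supply.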